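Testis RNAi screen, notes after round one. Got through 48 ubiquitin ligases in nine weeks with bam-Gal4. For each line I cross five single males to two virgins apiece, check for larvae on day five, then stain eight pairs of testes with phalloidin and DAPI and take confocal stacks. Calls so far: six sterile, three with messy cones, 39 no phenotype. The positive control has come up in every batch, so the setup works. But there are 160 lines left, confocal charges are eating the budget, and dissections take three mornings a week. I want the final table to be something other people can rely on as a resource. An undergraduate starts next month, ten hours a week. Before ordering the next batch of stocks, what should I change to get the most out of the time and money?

I'd make fertility the screen and dissect only the lines that fail it. First, check whether your three messy cone lines were fertile. If they were, that is a class you would lose, so either accept that or keep a quick phalloidin look on a widefield microscope. Either way, save the confocal for figures of confirmed hits. At your current hit rate, you'd dissect about 20 to 30 lines instead of 160.

Give the undergraduate virgin collection, crosses and blind scoring, and score the first batch in parallel. Keep five single males per line, but remove the parents after a fixed five days and grade pupae around day ten as none, few or normal, since checking for larvae misses subfertility. Keep the positive control, include driver crossed to the library background, and hold the temperature constant. A Y-linked hs-hid stock makes collecting tester virgins much easier.

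For lines that fail, start with phase contrast squashes of about five males, including the seminal vesicles. These show within minutes where development stops and whether there are motile sperm. Stain only those with elongated bundles.

Spend the savings on reliability. Confirm each hit, including the nine you have, with a second, nonoverlapping hairpin or a mutant. The negatives are the weaker part of the table, because your positive control shows that the driver works but says nothing about each hairpin. Label them "no phenotype detected", and list the stock ID, temperature, numbers tested and assays done. Say in the legend that fertility and normal cones don't exclude partial individualization failure, since good cysts supply sperm and cones can travel without enclosing spermatids. Excluding it takes electron microscopy, which I'd reserve for any line you need to call normal. Dissect a random tenth of the fertile lines to get a rough idea of the visible defects you miss, and note that bam-Gal4 doesn't test stem cells or somatic cells.

Before ordering, rank the remaining genes by expression in FlyAtlas 2 and the Fly Cell Atlas, and defer those barely expressed in the germline. Favor VALIUM20 lines where available, and check any KK hits for the 40D insertion artifact. Put the second hairpins for your current hits in this order.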